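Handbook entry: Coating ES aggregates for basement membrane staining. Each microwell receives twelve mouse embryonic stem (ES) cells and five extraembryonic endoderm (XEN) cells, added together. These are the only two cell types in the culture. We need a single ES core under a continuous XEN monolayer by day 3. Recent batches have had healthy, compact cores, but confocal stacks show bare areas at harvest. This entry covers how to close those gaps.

1. Check for a competing partner. Extra XEN causes trouble when trophoblast stem cells also need the ES surface, because XEN binds it more strongly and can shut them out. This culture has no trophoblast, and enclosing ES is the goal.
2. Increase XEN as usual, since more cells cover more surface. Try 10, 15 and 20, with ES fixed.
3. Stain both lineages on day 3. Reports on XEN dosing differ between labs, so verify coverage in your own stacks.
4. Adopt the lowest dose that closes the gaps, to avoid piling up surplus cells.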